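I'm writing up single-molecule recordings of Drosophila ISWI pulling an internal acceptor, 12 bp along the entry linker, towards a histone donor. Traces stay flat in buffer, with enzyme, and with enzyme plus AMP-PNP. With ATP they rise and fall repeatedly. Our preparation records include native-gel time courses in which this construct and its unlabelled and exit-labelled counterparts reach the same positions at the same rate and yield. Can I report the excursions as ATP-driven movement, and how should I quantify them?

Yes, you can use the ordinary analysis. Such excursions are suspect when an entry dye hampers sliding and provokes slippage, or when enzyme binding produces them without hydrolysis. Reports of these effects are limited and inconsistent, so each system needs its own check. Yours already has one, since the labelled substrate slides normally and the traces move only with ATP.

1. Keep one octamer labelling class, and remove blinking and bleached segments.
2. Set an event threshold above the noise in your flat enzyme-only traces, and apply it to every condition.
3. Record each excursion's peak FRET, rise time and fall time.
4. Divide the number of excursions by the total usable observation time, and bootstrap over molecules for a confidence interval.

Present these as measurements of ATP-driven DNA movement, with the gel and flat traces alongside. Real reversal is a reasonable reading of the repeated cycles. An individual fall could also be the acceptor travelling past the donor, because FRET reports only their separation.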